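Carbon granules soaked in sugar grow few bacteria in a closed flask of groundwater, because minerals run short. In a flowing column the same sugar works well, probably because the water keeps delivering nitrogen and phosphorus. How well a food appears to perform depends on what accompanies it.

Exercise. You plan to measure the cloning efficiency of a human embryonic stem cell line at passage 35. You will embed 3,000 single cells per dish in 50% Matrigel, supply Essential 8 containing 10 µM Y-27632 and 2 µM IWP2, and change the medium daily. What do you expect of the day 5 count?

Solution. Essential 8, like the sugar, provides fuel without guaranteeing everything else. The scattered cells correspond to the flask's bacteria, so the count may understate what the line can do.

Daily feeding might seem to imitate the column, but fresh medium only replenishes what its recipe contains. This one omits albumin, and without it sparse embedded cells can die even with the ROCK inhibitor Y-27632. Why albumin helps is untested, and not every lab finds that it does.

Dissolve 100 mg serum albumin per 10 mL of medium, filter-sterilise, and add both inhibitors as planned. Use this for seeding and the first 24 hours. Check it in triplicate against your original medium and 10% CloneR, looking for survival close to CloneR's.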